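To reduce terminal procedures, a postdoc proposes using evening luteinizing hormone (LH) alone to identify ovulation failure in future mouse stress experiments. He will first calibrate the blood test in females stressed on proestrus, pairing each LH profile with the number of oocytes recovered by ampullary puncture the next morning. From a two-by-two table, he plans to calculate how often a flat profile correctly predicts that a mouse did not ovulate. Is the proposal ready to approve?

His table could overstate how well flat LH predicts failure, because the blood test and his reference can miss the same mouse. Occasionally a stressed female with no detected surge and empty ampullae has oocytes further along the oviduct, and he would count her as a correct prediction. Most have none. The exceptions are known from very few mice of one strain under one combined stressor, so he has no dependable correction factor to borrow.

He needs a better reference. Both oviducts should come out about 16 to 17 hours after the expected peak, with unstressed controls confirming cumulus-enclosed oocytes in swollen ampullae. Wherever an ampulla is empty or unswollen, he should needle open the whole tube in buffered saline and flag any damage.

The table then needs three outcome columns: ampullary oocytes, lower oocytes of unconfirmed timing, and both oviducts empty throughout. Among flat-LH mice, the fraction in the last column is his predictive value for no ovulation detected by collection. Approve that version, but retain oviduct searches in later experiments that make claims about ovulation, since LH cannot replace them.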